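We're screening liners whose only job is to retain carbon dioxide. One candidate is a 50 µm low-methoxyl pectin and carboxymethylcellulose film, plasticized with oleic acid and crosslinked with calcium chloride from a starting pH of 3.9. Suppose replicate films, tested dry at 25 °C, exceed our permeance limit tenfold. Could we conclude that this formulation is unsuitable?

Yes, although one might hesitate over a crosslinker that acidifies its own mixture, since protonated groups bind metals poorly. Calcium chloride can leave pectin a worse oxygen barrier than equimolar propionate or acetate does, probably for that reason. Labs report mixed results, so an oxygen project should check the salts side by side.

For that to undermine your rejection, changing the salt would have to greatly improve the property you need. Yours is carbon dioxide retention, for which the swap has no established benefit in such films, let alone a tenfold one. Keep the chloride, report permeance with thickness and test conditions, and drop this formulation if it misses by that much.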